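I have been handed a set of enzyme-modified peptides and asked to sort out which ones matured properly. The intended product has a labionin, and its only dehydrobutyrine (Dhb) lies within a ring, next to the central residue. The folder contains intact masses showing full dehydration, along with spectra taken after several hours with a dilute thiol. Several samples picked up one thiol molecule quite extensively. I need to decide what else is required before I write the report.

My first impulse is to fail those samples for leftover dehydroalanine, since Dhb is sluggish and this one sits against a quaternary carbon. But making labionin can itself turn that Dhb into a good acceptor, perhaps by straining its geometry. I could be rejecting the very samples that worked.

I therefore need separate evidence of closure. I will look for no iodoacetamide shift (+57.02 Da) and little fragmentation inside the rings. Hydrolysis, derivatization and LC-MS will distinguish labionin from lanthionine plus dehydroalanine, which weighs the same.

Because the precedent is only one scaffold, I also want a linear reference, with alanines replacing the bridging serines and cysteine and with its threonine confirmed as dehydrated. Mutating the threonine instead could change the ring type.

I will incubate each peptide at 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C, then measure the +78.01 Da fraction at one and five hours. A verified labionin sample can pass even if it ends up mostly labeled while the reference stays untouched.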